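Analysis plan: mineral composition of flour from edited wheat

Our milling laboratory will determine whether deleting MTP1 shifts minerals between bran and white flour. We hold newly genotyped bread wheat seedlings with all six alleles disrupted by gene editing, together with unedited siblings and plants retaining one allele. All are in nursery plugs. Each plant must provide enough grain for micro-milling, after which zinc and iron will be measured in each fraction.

Milling samples are ordinarily raised in standard compost, but that would probably leave the full knockouts with empty ears. Wheat relies on MTP1 to detain spare zinc in its stem nodes. Without it, floral zinc roughly triples and both pollen and carpels fail. Neither hand pollination nor soil with half the zinc is a dependable route to grain.

Production will therefore begin with washing the nursery compost entirely off the roots. Knockouts and unedited siblings will go into half sand, half perlite by volume, and receive only 0.005 µM ZnSO₄, about a hundredth of the customary level.

That zinc will be delivered on three days each week, through to ripening, in a solution buffered to pH 5.8 with 2.5 mM MES. Its major salts will be 5 mM KNO₃, 2 mM NaNO₃, 1.5 mM Ca(NO₃)₂, 1 mM MgSO₄ and 0.5 mM KH₂PO₄. Its minor components will be 25 µM FeEDTA, 5 µM KCl, 1 µM H₃BO₃, 0.6 µM MnCl₂, 0.2 µM CuCl₂ and 0.1 µM Na₂MoO₄.

As flowering approaches, we will check for anthers around 4 mm long and pollen that turns black in iodine. Red Alexander staining is insufficient, because dead, partly filled grains take it up. Should anthers be stunted or pollen lack starch, we will determine anther zinc before revising the solution. Around 90 mg/kg is ordinary for compost-grown wheat, and over 230 suggests poisoning.

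Each fraction's share of total grain minerals will be compared between genotypes on the same feed, with plants as replicates. Whole-grain zinc should be low, near 15 mg/kg, and will not represent field crops.

Single-allele plants will remain in compost to provide replacements, allowing thirty or more seeds per knockout sought. The procedure has only slight support, from chemically induced mutants of one variety, so we will verify seed set in our edited material before scheduling milling.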